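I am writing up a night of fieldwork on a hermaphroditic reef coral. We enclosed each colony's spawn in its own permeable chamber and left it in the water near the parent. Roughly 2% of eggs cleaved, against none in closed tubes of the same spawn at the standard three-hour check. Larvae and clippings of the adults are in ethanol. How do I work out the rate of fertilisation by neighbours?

Most people would subtract the closed tubes and credit neighbours with 2%, but if your coral can self, the true figure could be zero. Each chamber held the parent's own sperm, which may succeed only hours later, so blank tubes at three hours settle nothing. Send your preserved material for SNP genotyping and run a parentage analysis that permits selfing. Count the larvae with non-maternal alleles beyond what typing error explains, divide by the number typed, and multiply by 2%. Until then, write that all the observed fertilisation could be selfing.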